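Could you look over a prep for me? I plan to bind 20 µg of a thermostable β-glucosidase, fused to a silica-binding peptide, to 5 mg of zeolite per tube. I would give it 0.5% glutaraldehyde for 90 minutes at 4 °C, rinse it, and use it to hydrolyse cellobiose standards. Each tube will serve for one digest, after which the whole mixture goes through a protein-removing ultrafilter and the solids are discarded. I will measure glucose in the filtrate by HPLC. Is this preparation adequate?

Yes, it is. A brief, cold treatment with 0.5% glutaraldehyde does leave about half of such an enzyme removable by betaine, which releases the peptide from zeolite. That matters when the catalyst has to stay on its support, and in that situation you would start at 10% and confirm attachment with a betaine challenge.

Your tubes, however, are used once, and the ultrafilter takes out the protein wherever it happens to be. Enzyme that comes off the particles is still active, so it would go on hydrolysing cellobiose until you filter. Stronger attachment would gain you nothing, and you could even leave the glutaraldehyde out.

Bind the enzyme and wash with 50 mM phosphate at pH 6, which the peptide withstands unaided. Give your 0.5% treatment, then rinse three times with 500 µL of that buffer. Add the cellobiose, run the digest, filter the mixture and inject the filtrate alongside glucose standards. Go ahead with the prep as you have written it.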